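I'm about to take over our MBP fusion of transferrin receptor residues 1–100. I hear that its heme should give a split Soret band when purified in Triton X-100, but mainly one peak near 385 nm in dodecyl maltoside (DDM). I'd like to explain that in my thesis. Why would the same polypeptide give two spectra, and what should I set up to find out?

I need to separate what changes at the iron from what makes it change. Bands near 370 and 450 nm indicate two thiolates. In DDM, most of the heme probably stays bound but loses one cysteine ligand.

It is tempting to write that DDM pulls apart subunits that each donate a cysteine, but that is only a possibility. The recipes also differ in amount: Triton is used at 1% for extraction and then 0.1%, and DDM at 2% and then 0.2%. Extra detergent or batch variation might disturb the site or carry along loose heme.

So I'll first run both recipes on a single membrane batch, with fresh Triton, no imidazole and matched blanks. If the shapes differ, I'll repeat with a third portion in 1% DDM followed by 0.1%. Should both DDM portions differ from Triton, that points to detergent type. If only the stronger one differs, it points to concentration, and a difference that fails to recur points to the preparation.

None of this reveals the native coordination, so I'll write the section about purification conditions and grow enough cells for both rounds.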